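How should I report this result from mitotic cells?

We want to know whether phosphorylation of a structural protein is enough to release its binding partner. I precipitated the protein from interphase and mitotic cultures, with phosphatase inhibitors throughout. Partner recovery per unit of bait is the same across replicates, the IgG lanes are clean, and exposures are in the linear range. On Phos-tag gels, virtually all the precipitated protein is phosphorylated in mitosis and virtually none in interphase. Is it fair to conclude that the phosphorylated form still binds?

Yes, your reading is sound. A subunit pulldown can miss remodeling when the affected complexes are a tiny minority attached to the kinase. In that situation you would precipitate the kinase and compare subunit ratios there.

Your Phos-tag gel, however, shows that essentially all the mitotic bait carries the modification you are asking about. There is no large unmodified pool to mask its effect, so substantial release would have weakened the partner band. Keep your present bait, show the ratios with their variability, and report no detectable dissociation under your extraction conditions.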